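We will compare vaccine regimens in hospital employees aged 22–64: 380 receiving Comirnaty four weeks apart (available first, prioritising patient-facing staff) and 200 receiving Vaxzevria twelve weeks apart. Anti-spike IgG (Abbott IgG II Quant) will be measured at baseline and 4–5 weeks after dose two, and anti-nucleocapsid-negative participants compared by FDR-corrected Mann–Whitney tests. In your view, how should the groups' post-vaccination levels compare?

Consider what a spike-specific B cell encounters in each group. After Comirnaty, it sees prefusion-stabilised spike, enters a germinal centre and receives a strong second pulse at four weeks. Its descendants produce a large burst of antibody that peaks within roughly two weeks. After Vaxzevria, it has twelve weeks to mature, which improves the boost, but the second dose arrives in a vector that the immune system now recognises, and the recall response is generally smaller. At 4–5 weeks, most plasmablasts have gone in both groups, but their IgG persists with a half-life of about three weeks. You are therefore sampling both reasonably near their peaks.

Allocation could make the groups differ in age and sex, and younger people and women tend to respond somewhat more strongly. However, even the extremes of your age range probably differ by only about twofold, and two overlapping staff groups will differ much less, perhaps by 10–30%. Demographics would need to produce a severalfold shift to explain the expected gap, so adjustment should refine its size without changing its direction.

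Patient-facing staff may also have had more infections, some missed because anti-nucleocapsid antibodies wane. Their memory cells would give unusually high responses, but they would have to make up a large share of the group to move the median much. Your baseline anti-spike measurement should identify most of them.

I would expect nearly everyone to seroconvert, with Comirnaty recipients clearly higher, by roughly five- to tenfold. Rough medians might be 10,000–20,000 AU/mL against 1,000–3,000 AU/mL, with some overlap between individuals and a difference that comfortably survives FDR correction. Report this as a difference in early binding antibody between the two regimens as given, since it does not imply a proportional difference in protection.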